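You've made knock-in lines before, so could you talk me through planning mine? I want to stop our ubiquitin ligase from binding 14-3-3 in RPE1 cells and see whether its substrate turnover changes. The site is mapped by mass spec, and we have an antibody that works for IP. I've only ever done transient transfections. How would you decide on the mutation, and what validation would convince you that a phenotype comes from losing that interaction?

I haven't made lines myself, but I'd change the phosphorylated residue to alanine. Aspartate and glutamate rarely mimic phosphate for 14-3-3. First confirm by transient transfection that the mutant loses binding, as a second site may need mutating too. Changing a +2 proline, if present, makes a useful independent allele, though it can also affect phosphorylation.

Electroporate Cas9 ribonucleoprotein cutting within about 10 bases of the codon, with a roughly 120-base single-stranded donor carrying silent changes that block recutting and add a restriction site. Check editing in the pool, then sort single cells and screen about 100 clones. If editing is poor, try a DNA-PK inhibitor or prime editing. Standard hTERT RPE1 cells are already partly puromycin resistant, so avoid that selection. Allow three months.

Keep three homozygous clones and three unedited ones from the same experiment. Sequence a long amplicon and check copy number, since a deleted allele can masquerade as homozygosity. Confirm loss of 14-3-3 by endogenous IP with phosphatase inhibitors, and check ligase abundance, localization and activity.

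Measure substrate half-life by cycloheximide chase, with proteasome inhibitor and mRNA controls. I'd be convinced by a consistent change across clones that disappears on reverting the mutation. Matching it with a second allele that retains phosphorylation, or with the 14-3-3 inhibitor difopein acting only in wild type, would tie it to binding.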